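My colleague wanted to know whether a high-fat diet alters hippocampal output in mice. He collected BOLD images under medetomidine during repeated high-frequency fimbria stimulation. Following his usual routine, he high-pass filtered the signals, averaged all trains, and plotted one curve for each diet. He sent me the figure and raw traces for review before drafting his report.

The curves may each blend two kinds of session. In rats, identical stimulation leaves the first hippocampal response elevated about half the time, probably reflecting afterdischarges. Late hippocampal responses are then larger, while prefrontal ones can be smaller. A chance surplus of these sessions on one diet would resemble a dietary effect, even with early trains removed.

That evidence comes from a limited number of rats, so he must check whether it applies to mice. He should return to the raw traces, because his filter could hide the elevation, and normalize to the opening baseline. With diets concealed, he should plot how long each first hippocampal response takes to recover.

Two clusters would justify labeling every session and comparing diets within a label, in all regions. Each mouse should contribute its mean over the late trains where amplitude has leveled off, measured against the 12 seconds before each train. Counts per diet and the pooled comparison belong beside this, as diet might affect susceptibility. A single pattern needs no split. Field recordings could confirm any afterdischarges.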